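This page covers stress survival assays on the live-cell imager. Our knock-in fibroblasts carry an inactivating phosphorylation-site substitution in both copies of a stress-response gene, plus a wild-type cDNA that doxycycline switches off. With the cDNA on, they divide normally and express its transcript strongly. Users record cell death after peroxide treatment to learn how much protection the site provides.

1. Use matched cDNA-carrying cells that retain an endogenous wild-type allele as the reference. Rescued cells still make competing mutant protein and may fail under stress despite growing well, so an on/off comparison can understate protection.
2. Blot for total protein, since transcript can greatly exaggerate supply. With R as the fold increase over cells lacking the cDNA, the wild-type fraction is about (R − 1)/R, assuming unchanged mutant protein.
3. Compare signaling, damage, and survival throughout a full-length pilot. Constructs differ, and rescued cells qualify as controls only by matching the reference.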